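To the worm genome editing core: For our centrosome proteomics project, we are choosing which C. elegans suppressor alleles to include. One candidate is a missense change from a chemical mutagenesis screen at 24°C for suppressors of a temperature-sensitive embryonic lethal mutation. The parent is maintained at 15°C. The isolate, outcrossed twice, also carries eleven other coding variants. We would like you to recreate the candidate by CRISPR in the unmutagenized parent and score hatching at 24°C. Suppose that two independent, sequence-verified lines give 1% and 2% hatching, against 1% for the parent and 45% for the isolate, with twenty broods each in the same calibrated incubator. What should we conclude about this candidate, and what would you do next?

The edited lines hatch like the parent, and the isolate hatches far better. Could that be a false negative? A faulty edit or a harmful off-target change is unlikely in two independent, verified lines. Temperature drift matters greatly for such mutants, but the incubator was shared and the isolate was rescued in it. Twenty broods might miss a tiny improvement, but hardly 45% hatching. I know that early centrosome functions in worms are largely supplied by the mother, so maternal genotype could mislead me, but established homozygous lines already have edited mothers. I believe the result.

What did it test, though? It asked whether this change alone can carry an embryo all the way to hatching at 24°C, where 99% of parental embryos die. That is a demanding test. The screen selected a whole genome, and the isolate still has eleven other coding variants, some of which may help. Stripped of that help, a real but moderate suppressor could improve the defective process and still leave nearly every embryo below what survival requires. I cannot tell that from a passenger when both would read close to zero.

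How could I make a modest improvement visible? The parent is viable at 15°C and almost dead at 24°C, so somewhere between them its embryos sit at the edge of survival. There, a little extra function should change hatching most. The few survivors at 24°C hint that this edge is not far below.

So I would keep the candidate under consideration. I would measure parental hatching in half-degree steps downward, starting with 23.5 and 23°C, then score both edited lines, the parent and the isolate together from 24°C down to where the parent starts to recover. I would also restore the wild-type residue in the isolate and include those revertants.

Rescue in both edited lines at a milder temperature would establish partial suppression. I would reject the allele only if that fails and the revertants hatch like the isolate.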